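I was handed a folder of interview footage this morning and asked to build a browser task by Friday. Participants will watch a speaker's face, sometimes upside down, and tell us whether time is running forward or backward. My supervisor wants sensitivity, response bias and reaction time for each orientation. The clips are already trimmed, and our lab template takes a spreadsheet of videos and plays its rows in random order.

Each answer will come from someone sensing that a clip looks natural or odd. Reversal is a subtle source of oddness, while inversion is a glaring one. If I let the template alternate orientations unpredictably, people may lean toward "forward" simply because this face is upright. They may also lose time adjusting, especially when the face turns over. I could end up with bias and speed effects of my own making.

So I need two spreadsheets, one per orientation, separated by a rest screen. Half the participants will get upright first, and the rest will get inverted first. The template can shuffle within each sheet, which will hold the same excerpts, half forward and half reversed. I will enable the keys when the clip finishes.

I expect upright faces to keep their sensitivity advantage, with little or no gap in criterion or log reaction time. I will look at both order groups before pooling them.

My explanation rests on thin evidence. If we want to claim that mixing matters, I must randomize people between equally long mixed and blocked versions and test the interaction with orientation.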